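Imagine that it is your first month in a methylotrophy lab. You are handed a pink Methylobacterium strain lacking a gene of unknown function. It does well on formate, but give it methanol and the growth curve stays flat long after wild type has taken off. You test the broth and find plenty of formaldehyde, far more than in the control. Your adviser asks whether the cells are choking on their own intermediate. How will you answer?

Think of a puddle under a bucket. The bucket might be overflowing, or it might have a hole. Likewise, a lagging mutant can spill several times the usual formaldehyde while holding a normal amount and staying alive. Even if the puddle appears exactly during the lag, you have to look in the bucket.

That takes biomass, so start mutant and wild type at an OD600 around 0.2. Keep lanthanides equal, because they can cut internal peaks roughly threefold. Sample every two to three hours, since even wild type spikes, and the inside can peak hours ahead of the broth. Each time, read the density and plate for survivors.

Now quickly spin down 5 mL at 16,000 × g. Take off all the broth, saving it for Nash and formate assays. Resuspend in 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl, using a small, noted volume that puts wild type well above blank in a pilot. Give the cells five one-minute bursts of bead-beating, each followed by two minutes on ice, and centrifuge again.

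Into each of three wells go 50 µL of lysate and 50 µL of 34 mM Purpald in NaOH. Wait 20 minutes, add a fixed volume of 33 mM sodium periodate, and read at 550 nm against fresh standards spanning 0.1 to 100 µM. Multiply by your resuspension volume, then divide by the volume the cells occupied, meaning their number times their average volume from microscopy. Exponentially growing wild-type M. extorquens on methanol should give around half a millimolar. Check spike recovery and broth carryover as well.

What do you tell your adviser? Extra formaldehyde inside dying cells favors toxicity, especially if methanol use stops. Ordinary levels inside surviving cells, with formaldehyde and formate pouring out, favor carbon loss. Add that both readings are correlations drawn from only a few mutants.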